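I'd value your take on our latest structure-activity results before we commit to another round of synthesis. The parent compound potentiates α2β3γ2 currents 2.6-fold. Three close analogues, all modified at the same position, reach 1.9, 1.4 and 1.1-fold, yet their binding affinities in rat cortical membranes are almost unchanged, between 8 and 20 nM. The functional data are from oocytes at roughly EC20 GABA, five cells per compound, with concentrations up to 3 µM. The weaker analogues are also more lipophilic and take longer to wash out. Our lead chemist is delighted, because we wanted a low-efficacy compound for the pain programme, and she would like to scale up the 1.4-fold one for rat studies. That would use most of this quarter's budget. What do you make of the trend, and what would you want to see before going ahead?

The trend is probably real, with that position tuning efficacy while sparing affinity, but I would hold the scale-up for a few checks. At 3 µM you are nominally at least 150 times above the binding constants. However, lipophilic compounds can be lost to tubing and oocytes, equilibrate slowly and carry over into later baselines, all of which can understate potentiation.

I would want these results first:

1. Confirm the plateau with one saturating concentration per fresh oocyte, applied until stable. Use eight to ten cells across two batches, interleave the parent and verify each EC20, since five cells may not separate 1.4 from 1.1. Measure the delivered concentration if possible.
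2. Co-apply excess analogue with about 100 nM diazepam. A true partial modulator should pull potentiation down towards its own plateau. Potentiation offset by inhibition at another site could look the same, so also run full analogue curves with 3 µM flumazenil. A concentration-dependent fall below time-matched GABA-plus-flumazenil controls suggests hidden inhibition. Whether this occurs at α2β3γ2 is uncertain, but suspect it more if your modification is a 4′ halogen on a benzodiazepine's pendant phenyl.
3. Measure efficacy at α1, α3 and α5. Cortical binding largely reflects α1 and does not establish α2 affinity, while α1 efficacy risks sedation that confounds pain readouts.
4. Check solubility, microsomal stability and unbound brain exposure using a small batch.

If these hold up, go ahead. Keep the 1.9-fold analogue in the comparison, because 1.4-fold may be too little for analgesia, and the less lipophilic compound could be the better candidate if it spares α1.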